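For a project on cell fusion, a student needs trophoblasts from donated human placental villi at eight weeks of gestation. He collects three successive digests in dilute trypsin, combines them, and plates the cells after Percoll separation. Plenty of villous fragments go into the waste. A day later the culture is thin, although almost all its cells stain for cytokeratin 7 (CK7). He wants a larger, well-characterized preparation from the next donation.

**1. What should he change first?**

He should continue through eight digests, using 30-minute agitated rounds of 0.2% trypsin at 37 °C. In early rhesus tissue, later rounds can supply far more and purer trophoblasts.

**2. Why is his stain insufficient?**

Early fractions may be rich in cells that also express vimentin. He should co-stain and calculate 100 × (CK7-positive − double-positive) / total nuclei.

**3. Which rounds should he keep?**

The rhesus timing may not hold for human villi, so he should purify and plate each separately, keeping those with good yield, good attachment and at least 90% purity.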